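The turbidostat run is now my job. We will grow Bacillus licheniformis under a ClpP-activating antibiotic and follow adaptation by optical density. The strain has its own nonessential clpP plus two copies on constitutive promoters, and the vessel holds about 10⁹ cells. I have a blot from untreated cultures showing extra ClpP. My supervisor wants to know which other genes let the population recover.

I should expect clpP mutants anyway. Misassembling subunits from one copy can sequester healthy ones, so a parental frequency of 10⁻⁶ could mean 1,000 resistant cells at the outset. My blot also misses any drug induction of the native gene, which could dwarf both additions. I will repeat it under drug, beside the parent. Mutations in the strongest locus should protect most. Since precedent is sparse, I will compare both strains' resistance frequencies first and sequence each copy and promoter in survivors. Equal frequencies mean redesigning before I start the pumps.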